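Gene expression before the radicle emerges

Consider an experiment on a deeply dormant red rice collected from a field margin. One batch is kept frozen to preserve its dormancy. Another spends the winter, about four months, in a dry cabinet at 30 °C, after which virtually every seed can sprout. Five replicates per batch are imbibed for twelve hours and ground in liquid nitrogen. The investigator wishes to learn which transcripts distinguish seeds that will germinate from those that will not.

Much of the RNA in a newly imbibed seed was made before harvest and has shared its storage history. Warm months probably damage that RNA even while germination stays complete. Expect an RNA Integrity Number (RIN) around 6 to 7 in the cabinet batch if dormant seeds give 8 to 9, and confirm this with a pilot, since the evidence is narrow. Early imbibition does not close the gap. Accept values near 6 and use one tolerant library method throughout. Because RIN and dormancy change together, routine cutoffs can discard a treatment, and statistical adjustment can remove real differences.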